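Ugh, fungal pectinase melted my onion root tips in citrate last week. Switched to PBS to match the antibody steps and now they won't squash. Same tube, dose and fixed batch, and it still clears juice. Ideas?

It's very likely the pH. Fungal pectinases generally work best around pH 4 to 5 and do very little in PBS at 7.4. Juice is acidic, so clearing it shows that the enzyme is alive without showing that it works in PBS. Go back to citrate for the digestion, then switch to PBS for the antibodies.

Wash the fixed tips twice for five minutes in last week's citrate, or 10 mM sodium citrate at about pH 4.8, and digest in that buffer at your usual dose. If "melted" means they were too soft, try a quarter, a half and three quarters of last week's time at the same temperature. Starting from scratch, I'd sample at 15, 30 and 45 minutes at 37 °C. You want a tip that survives lifting but spreads under gentle coverslip pressure.

Move the tips into cold PBS, which largely stops digestion, and wash three times for five minutes. Squash just the terminal 1 to 2 mm on a charged or polylysine slide, freeze on dry ice or in liquid nitrogen, flick off the coverslip and carry on with blocking. Transferring softened tips with a cut pipette tip saves crushing them with forceps.

For a quick check, put a few of the stubborn tips into citrate with fresh enzyme after rinsing them well, alongside a few in PBS with enzyme. If only the citrate ones soften, you have your answer and can probably rescue the rest, though I'd use fresh tips for your best images.

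If they stay firm in citrate too, measure the pH of the finished mix, since PBS carryover can overwhelm a weak buffer. Next, consider whether they have spent the extra week in aldehyde fixative, which toughens them. In that case, digest longer or add 1 to 2% cellulase. Avoid the usual hot HCl softening, as it can destroy your epitopes.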